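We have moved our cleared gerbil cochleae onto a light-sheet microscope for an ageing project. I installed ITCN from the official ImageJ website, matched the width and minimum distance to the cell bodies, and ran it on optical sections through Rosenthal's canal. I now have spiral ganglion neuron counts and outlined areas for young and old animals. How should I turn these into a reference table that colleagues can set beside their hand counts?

Plan on recounting before you build the table. There are two versions of ITCN, and the one you downloaded reportedly offers no detection threshold and works at 0.0. It probably accepts faint intensity peaks as cells, so it can report around 1.6 times what a person would count even with well-chosen size settings. Changing microscopes leaves that detection rule in place.

1. Open the dialog. If there is no threshold field, treat your counts as made at 0.0.
2. Install the UC Santa Barbara version and rerun the saved outlines at 0.1, with sizes adapted to your pixels.
3. Ask a colleague who cannot see the ages or automated results to count identical areas from every turn in both groups.
4. Divide the manual total by the automated total for each turn, and scale that turn's counts accordingly.
5. Tabulate 10,000 × corrected count / area in µm², stating the version, threshold and factors.

The shortcut of multiplying 0.0 counts by 0.63 rests on limited guinea pig confocal evidence. Gerbils and light-sheet optics need their own calibration.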